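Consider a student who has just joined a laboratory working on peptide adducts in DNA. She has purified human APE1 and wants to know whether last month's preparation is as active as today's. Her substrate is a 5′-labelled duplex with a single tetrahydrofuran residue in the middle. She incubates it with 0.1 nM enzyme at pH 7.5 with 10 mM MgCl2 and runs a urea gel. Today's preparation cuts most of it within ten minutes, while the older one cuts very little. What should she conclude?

Now, there are times when a weak product band tells you more about the buffer than about the enzyme. If a peptide is attached to the abasic site as a thiazolidine, even micromolar APE1 barely cuts under these conditions. You would then move to 0.1 mM magnesium at pH 6.8, give about 20 nM enzyme plenty of time, and use a 3′ label to show that the fragment kept its peptide.

But look at what is in her tube. Tetrahydrofuran is a stable abasic analogue with nothing attached, and APE1 cuts it readily in standard buffer. Today's preparation has just done so. A second buffer or label would add nothing to her comparison.

So the straightforward reading holds, and the old preparation has less activity. To put a number on it, she should verify both protein concentrations, keep her buffer, and take early time points alongside an enzyme-free lane. She calculates product as a fraction of total lane signal, takes the initial slope for each preparation, and compares those slopes per amount of enzyme.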